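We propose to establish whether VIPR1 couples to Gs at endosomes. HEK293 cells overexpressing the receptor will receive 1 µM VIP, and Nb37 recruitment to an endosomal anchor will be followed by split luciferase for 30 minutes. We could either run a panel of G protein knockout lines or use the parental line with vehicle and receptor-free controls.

Reviewer's comment: Naming a pathway from one sensor gives me pause, since other activities that trigger it would be included under that name. Nb37 does report Gq/11 activity, which exaggerates Gs responses to VIPR1 at the plasma membrane. But that error requires a substantial Gq/11 contribution in the compartment being read. You are reading endosomes, where it is known to be small for this receptor in these cells.

The parental line is therefore sufficient, and I would take the second option. Divide each well by its five-minute baseline, subtract the vehicle trace, and interpret a clear, receptor-dependent rise as endosomal Gs coupling.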